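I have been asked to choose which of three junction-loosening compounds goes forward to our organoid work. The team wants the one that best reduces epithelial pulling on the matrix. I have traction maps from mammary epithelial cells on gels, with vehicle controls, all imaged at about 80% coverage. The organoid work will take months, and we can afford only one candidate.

First I need every compound and vehicle run together at both 80% coverage and full closure, with equal culture time and exposure. Control traction can fall to about a third as a sheet closes. A compound that holds traction midway would then look relaxing in my maps, yet exceed vehicle in closed epithelium.

I will calculate ln(treated/vehicle traction) per state, estimate the difference across at least three experiments, and plot absolute values to see which group moves. Evidence for such reversals is narrow, so I will check our cells before ranking anything.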